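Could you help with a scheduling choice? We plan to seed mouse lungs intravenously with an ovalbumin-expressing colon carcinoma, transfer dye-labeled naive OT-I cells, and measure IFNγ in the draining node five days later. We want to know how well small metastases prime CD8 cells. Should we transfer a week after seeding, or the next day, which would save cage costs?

Your cheaper option starts measuring just after the system has been disturbed, and such measurements can reflect the disturbance itself. Here, dying injected cells might activate antigen-presenting cells and make your metastases look more immunogenic than they are.

In mouse melanoma, small established lung nodules can activate naive CD8 cells in tumor-free nodes while yielding few IFNγ producers, even without progressive growth. The good day 1 response is probably an injection artifact. Labs disagree about the defect, and for your carcinoma it is only a suspicion, so test it.

Transfer at one week, keeping a day 1 group as a positive control and unchallenged mice as the baseline. Stain for CD69 at 24 hours, and for IFNγ in parallel mice after five days. Normal CD69 with little IFNγ would suggest that your tumor behaves likewise.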